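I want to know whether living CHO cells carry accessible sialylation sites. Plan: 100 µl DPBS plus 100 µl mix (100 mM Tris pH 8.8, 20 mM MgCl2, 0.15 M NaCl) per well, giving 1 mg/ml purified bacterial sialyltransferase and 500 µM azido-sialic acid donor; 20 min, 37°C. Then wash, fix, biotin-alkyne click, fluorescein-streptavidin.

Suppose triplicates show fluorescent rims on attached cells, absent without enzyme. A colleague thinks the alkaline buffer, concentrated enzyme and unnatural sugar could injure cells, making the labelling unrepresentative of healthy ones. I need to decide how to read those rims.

Let's work out what the cells actually meet. After mixing, we have 50 mM Tris, 10 mM magnesium and roughly physiological salt. Warming lowers the pH of Tris, and the DPBS pulls it down further, so we are at roughly pH 8.2 to 8.5. CHO cells should tolerate that for 20 minutes. Purified protein at 1 mg/ml is a modest load, and the charged nucleotide donor barely enters cells, leaving little opportunity for metabolic toxicity. The click reagents arrive only after fixation.

For injury to mislead us, it would have to open the membrane or create new surface acceptors. With leaky cells, we would expect internal labelling, rounding or detachment, whereas we have rims on attached cells. Twenty minutes is also short for substantial remodelling of surface glycans. Some bacterial sialyltransferases can remove sialic acid and so uncover sites, but that activity generally favours acidic conditions. Meanwhile, the dark no-enzyme wells argue against donor sticking or detection background.

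We can therefore read the rims as enzyme-dependent labelling of accessible acceptor glycans on living CHO cells, most likely present before treatment. They show sites this particular enzyme can use, and injury is an unlikely explanation.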